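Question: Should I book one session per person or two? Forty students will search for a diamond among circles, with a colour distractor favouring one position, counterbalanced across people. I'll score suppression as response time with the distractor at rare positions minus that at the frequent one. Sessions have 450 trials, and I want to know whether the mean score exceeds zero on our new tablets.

Best answer: Your score depends on something besides learning, and such scores can flatter whoever has more of the extra ingredient. Merged land cover maps are an example: their scores also reflect agreement among source maps, so species in badly mapped places can seem to shun most habitats.

In your task, people whose attention is captured more strongly have more to suppress. If you were correlating their scores with another ability, you would need distractor-absent trials to adjust for that, and a reliability estimate without bivariate outliers.

But you are asking only whether the mean is above zero. Strong capture can magnify a location advantage, yet cannot create one when positions are counterbalanced. Nor do you need a stable ranking of individuals. Group-level suppression is robust, so book one session and run the ordinary paired test on mean correct response times.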